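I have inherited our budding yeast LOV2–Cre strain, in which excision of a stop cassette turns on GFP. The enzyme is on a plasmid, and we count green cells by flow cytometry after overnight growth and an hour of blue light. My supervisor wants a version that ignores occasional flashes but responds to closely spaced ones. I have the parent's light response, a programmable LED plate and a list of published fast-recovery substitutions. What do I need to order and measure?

I should build several variants and screen them for dark activity first, expecting it to rise. Recovery mutations often damage the switch in a fusion, and irreversible excision will record any leak throughout overnight growth. Ordering only the fastest mutant could leave me with a culture that is green before I start. The evidence comes mainly from one fusion and other labs' results are mixed, so my own controls must decide.

1. I will grow each candidate beside the parent, with and without light, for matching times. I will fix the temperature, since warming can raise recombination severalfold.

2. I will measure the conversion ceiling under prolonged illumination, because plasmid loss can keep it well below 100%. I will report the dark fraction separately from induction, which is (light − dark)/(ceiling − dark), and discard anything leaky or unresponsive.

3. Survivors will get pulse periods of 10 and 60 seconds, with light on for 10–50% of each. A faster switch should lag with long gaps and catch up with short ones. A persistent deficit suggests a weaker enzyme.

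4. I will estimate deactivation in the fusion, where the gain may be far smaller than in isolated LOV2. The active fraction follows dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity and about one per second in bright light. Assuming saturated DNA sites, the rate R is R0 times the binomial probability that at least x of four subunits are active. Predicted induction is 1 − exp(−∫R dt). Each variant gets its own fitted koff and R0. This model omits dark activity, so leaky variants stay out.

5. I will repeat the fit for x from one to four, checking that my conclusions hold and that the parent deactivates in tens of seconds. Absolute koff depends strongly on x, so I will report mutant-to-parent ratios.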